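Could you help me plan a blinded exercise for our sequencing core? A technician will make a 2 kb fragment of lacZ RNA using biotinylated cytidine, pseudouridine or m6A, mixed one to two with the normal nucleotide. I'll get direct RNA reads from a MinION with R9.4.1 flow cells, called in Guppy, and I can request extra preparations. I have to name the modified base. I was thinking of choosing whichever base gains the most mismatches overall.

Base your answer on a ranking of control-corrected positions. Overall gains are a poor guide for your three options. Pseudouridine increases mismatches at U, biotinylated cytidine also increases them mostly at U, and m6A can leave the totals looking unmodified.

First, request two separately made unmodified batches of the same fragment. These matter most, because they tell you how often each position is miscalled anyway. Ask also for an openly labeled biotinylated cytidine batch at your one-to-two ratio, and process everything alike.

Next, build a table with a row for each reference position. For every batch, enter mismatches / (matches + mismatches). Take the blinded sample's rate minus the control rate in the same row. I suggest subtraction for its simplicity, as the best correction is still an open question.

Order the rows by that difference. Count each reference base in the upper 100 rows and again in the lower 100, and look for the one that is enriched in the upper set. Expect C for biotinylated cytidine, U for pseudouridine and A for m6A.

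Those assignments are known from only one heavily modified synthetic template, so rehearse on yours before examining the unknown. Put the labeled batch through both your overall tally and the ranking. Then rank the two unmodified batches against each other, which shows what enrichment preparation and sequencing differences can create by themselves.

Ask the technician to stick to the agreed options, with one per tube. Mixtures aren't validated, and m5C or hm5C would give C without being distinguishable from the biotin label. Sugar methylation is worse: partial 2′-O-methylation defeats the ranking, and fully substituted 2′-O-methyl C points to A.

Should the rehearsal miss C, or the unmodified pair show about as much enrichment, identify the unknown by mass spectrometry. Otherwise, submit the base that your ranking favors.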